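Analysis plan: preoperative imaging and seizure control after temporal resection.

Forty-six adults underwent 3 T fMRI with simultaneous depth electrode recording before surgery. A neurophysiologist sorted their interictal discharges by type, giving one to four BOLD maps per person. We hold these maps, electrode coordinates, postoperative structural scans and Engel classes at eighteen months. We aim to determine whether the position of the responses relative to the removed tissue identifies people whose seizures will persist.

We will predict poor outcome only when no significant cluster was resected, and will treat partial matches as indeterminate. Contacts attenuate signal within about 1.75 cm, which may fragment or demote the important activation. Counting every spared maximum as a predicted failure would therefore mislabel people whose focus was removed.

1. We will threshold positive responses at z > 3.1 and cluster P < 0.01. With z1 and z2 denoting the peaks of the two strongest clusters, maps will be retained if 0.0813·z1 + 0.6135·(z1 − z2) > 1, and marked as high confidence if 0.025·z1 + 0.080·(z1 − z2) > 0.302. We expect to lose about half.

2. After coregistering the cavity, we will label a map fully concordant if its maximum voxel is inside. It will be partially concordant if that voxel is outside but within 2 cm and its cluster overlaps the cavity. It will be partially discordant if the maximum cluster is wholly spared but another significant cluster is resected, and fully discordant if none is resected.

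3. The primary analysis will compare only fully concordant and fully discordant maps, using Fisher's exact test on Engel I–II versus III–IV. Predictive values will carry 95% intervals.

4. The two partial categories, probably around 40% of retained maps, will be tabulated separately and pooled only in a sensitivity analysis. Partial discordance will remain indeterminate however far away the maximum lies, and full concordance will not be presented as assuring success.

5. We will repeat the classification at other thresholds and measure the distance from resected secondary clusters to contacts. We will review all of each patient's retained maps for a second, unresected focus, noting that maps from one person are not independent.

The evidence for this approach is limited, and findings elsewhere are mixed. We will check it by examining whether pooling lowers negative predictive value in our own patients.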